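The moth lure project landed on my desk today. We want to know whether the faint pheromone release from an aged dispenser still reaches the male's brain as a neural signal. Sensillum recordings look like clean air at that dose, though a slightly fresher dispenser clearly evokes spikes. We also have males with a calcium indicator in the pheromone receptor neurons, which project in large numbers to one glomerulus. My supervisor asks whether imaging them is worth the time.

I think it is. An occasional extra spike would disappear in one neuron's background activity, and averaging a handful of sensilla helps only modestly. The glomerulus adds those spikes across all its labeled axons with every puff, so I cannot call the dispenser inactive yet.

I'll take a plausible rate increment, Δr, from the recordings' confidence interval and dose-response trend, measure the rate's standard deviation across trials, σ, and estimate the imaged axon count, N. Then d′ = Δr√N/σ gives my best case. Four hundred independent axons would turn a single-cell value of 0.1 into 2.

I'll measure ΔF/F over the whole terminal field, average puffs within each male, and look for a signal that exceeds a blank dispenser and increases with dose. Projection neuron responses would be useful confirmation. Shared noise or poor optics could erase the benefit, and I have no established figure for moths, so I'll test doses on either side.

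If we later ask whether pheromone pre-exposure desensitizes the receptors, I'll need spike dose-response curves too. Firing can fall while terminal calcium holds steady.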